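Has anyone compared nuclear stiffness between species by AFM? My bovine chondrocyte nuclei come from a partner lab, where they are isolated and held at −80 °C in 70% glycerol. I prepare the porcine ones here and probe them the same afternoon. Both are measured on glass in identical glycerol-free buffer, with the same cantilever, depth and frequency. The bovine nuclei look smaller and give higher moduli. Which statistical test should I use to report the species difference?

Most people would reach for a t-test on preparation means, but no test can separate species from storage here. That freezing protocol can leave nuclei down by about a quarter in width and a third in height even after dilution, and smaller nuclei tend to appear stiffer. Measure both species fresh, or both after identical storage. Fit using individual widths and heights, and plot modulus against size. The shrinkage is not well established for chondrocytes, so freeze half a porcine preparation and compare it with the fresh half.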